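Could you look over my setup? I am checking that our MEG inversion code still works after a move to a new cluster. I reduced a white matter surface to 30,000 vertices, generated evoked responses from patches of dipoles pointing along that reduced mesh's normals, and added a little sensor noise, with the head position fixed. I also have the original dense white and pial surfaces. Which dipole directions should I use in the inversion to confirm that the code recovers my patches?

The usual choice is the reduced mesh's normals, whose flaw is that real cortical columns need not cross the white boundary perpendicularly. With clean human recordings, vectors joining paired white and pial vertices tend to fit better, because they turn dipoles by about 25°. Denser normals turn them only about 10°, below the roughly 15° MEG resolves.

Your currents, however, were generated along the reduced mesh's normals, so those directions are exactly right. Compute the lead fields with them as usual, invert, and measure each recovered peak's distance from its simulated patch.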